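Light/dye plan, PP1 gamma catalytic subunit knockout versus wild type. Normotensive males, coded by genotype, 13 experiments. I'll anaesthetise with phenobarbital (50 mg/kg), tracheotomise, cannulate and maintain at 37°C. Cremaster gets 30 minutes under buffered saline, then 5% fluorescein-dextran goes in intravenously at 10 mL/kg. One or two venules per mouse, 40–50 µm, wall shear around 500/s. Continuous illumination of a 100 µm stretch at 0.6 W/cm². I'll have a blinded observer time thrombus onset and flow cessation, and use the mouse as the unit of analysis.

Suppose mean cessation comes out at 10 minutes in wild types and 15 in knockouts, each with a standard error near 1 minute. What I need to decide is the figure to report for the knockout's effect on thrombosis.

Time to cessation depends on the vessel as well as the thrombus, because a wider lumen takes longer to fill and shear affects platelet delivery and adhesion. Could the knockouts simply have had larger venules or different flow?

For that to explain a 50% delay, there would have to be a substantial, consistent difference between groups. Diameter is restricted to 40–50 µm, so even putting every knockout at the top and every wild type at the bottom gives only a 25% difference in width. With both selected by the same criteria in coded mice, the means should be within a few micrometres. Shear is matched at about 500/s, and the animals are normotensive and share the same anaesthetic and temperature control. Any effect of pressure would act mainly through local flow, which is already matched. Dye dose and illumination are also the same. These factors will add some scatter, but they cannot plausibly account for five minutes.

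The difference is 15 − 10 = 5 minutes, with a standard error of about 1.4 minutes. Taking the 13 experiments as 13 mice, with venules averaged within each, gives a 95% confidence interval of roughly 2 to 8 minutes.

I'll report that the knockout prolongs time to occlusion in light/dye-injured cremaster venules by 5 minutes, or 50% (1.5-fold), with that interval and the group means. Onset time will be reported separately.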